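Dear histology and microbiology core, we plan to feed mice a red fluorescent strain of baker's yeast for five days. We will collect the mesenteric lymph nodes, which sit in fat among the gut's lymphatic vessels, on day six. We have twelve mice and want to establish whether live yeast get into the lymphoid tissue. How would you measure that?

Thank you for asking before collection. Your claim is about being inside something that cannot be lifted out cleanly. When an isolation brings along bystanders, a bulk assay adds their contents to the total. People who collect cell-released vesicles from infected cultures meet this when virus particles pellet too, and viral RNA is read as vesicle cargo.

Your bystanders would be yeast on the capsule or in attached lymphatics. Plating alone could then turn mere drainage into apparent entry. With bacteria, node homogenates can give hundreds to a thousand colonies while the lymphoid tissue is almost empty. We suspect a similar bias for yeast, but its size needs measuring.

Please pair culture with compartment counts across whole stained sections. Plate nodes from six mice for viability. From the other six, keep the capsule and nearby fat, fix in 4% paraformaldehyde, and transfer to 30% sucrose, each for 24 hours at 4°C. We will cut frozen sections, stain the B-cell and T-cell zones, and score every intact yeast out to the margins. If colonies are few, we may section entire nodes. Positive plates with only peripheral yeast would show drainage, whereas yeast within those zones would support live entry.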